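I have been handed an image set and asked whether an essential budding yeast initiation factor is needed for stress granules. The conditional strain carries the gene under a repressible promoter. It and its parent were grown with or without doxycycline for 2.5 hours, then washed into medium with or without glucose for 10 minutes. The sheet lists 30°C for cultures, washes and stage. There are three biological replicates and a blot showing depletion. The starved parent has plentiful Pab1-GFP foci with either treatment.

My first question is whether the long pretreatment could have blocked granules by itself. That can happen when a temperature-sensitive protein is inactivated for an hour at 37°C, in which case I would want a shift of about 10 minutes instead. Here the protein was removed with doxycycline, and the cells stayed at 30°C. There was no heat shift, and the treated parent responds well. I can analyze these images as they are.

I will mask the filenames and score at least 100 cells per condition in each replicate. For each strain and treatment, I will subtract the percentage of fed cells with foci from the percentage of starved cells with foci. Then I will test whether doxycycline reduces that value more in the conditional strain than in the parent, using the cultures as my replicates.

The blot already establishes depletion. If the conditional strain shows a clearly larger reduction, I will report that the factor is needed for normal granule formation after glucose withdrawal.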